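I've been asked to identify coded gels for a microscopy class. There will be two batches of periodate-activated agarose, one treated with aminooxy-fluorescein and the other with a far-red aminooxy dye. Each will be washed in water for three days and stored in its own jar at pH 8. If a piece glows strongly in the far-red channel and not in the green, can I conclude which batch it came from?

I'd be interpreting a signal that survives washing, and materials can retain label that never attached. Water-washed agarose can hold a great deal, probably noncovalently. That misleads whenever brightness is taken as evidence of coupling or immobility. For those claims I'd need DMSO dissolution, acetone precipitation and an overnight acetone soak, followed by a photobleaching recovery test in the recast gel.

My question, though, is only which dye the piece received. Much of the far-red dye may well be free, but bound and free molecules came from the same bottle, and separate jars prevent exchange between batches.

So the conclusion holds, and the water wash is enough. I'll image each piece in both channels and assign the far-red ones to the far-red batch.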